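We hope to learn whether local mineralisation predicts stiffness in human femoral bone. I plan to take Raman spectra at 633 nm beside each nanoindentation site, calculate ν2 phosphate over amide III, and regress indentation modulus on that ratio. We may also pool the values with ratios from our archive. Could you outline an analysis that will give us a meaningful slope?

Each spectrum arises from mineral and organic matrix sharing the same laser spot, so their bands are superimposed. The matrix contributes a shoulder near 393 cm⁻¹ on the side of ν2. Integrate the entire feature and matrix enters your numerator as well as your denominator. Your predictor comes out too high, and any variation in that excess between sites can alter the slope.

I would settle the phosphate area before doing any regression.

1. Subtract the background while keeping all anchors clear of 380–410 cm⁻¹. An anchor on the shoulder can strip out phosphate intensity.
2. Average several well-resolved spectra and fit from 375 to 500 cm⁻¹, giving phosphate four Gaussians and the shoulder its own near 392 cm⁻¹.
3. Use only the summed phosphate components over amide III.
4. Put deproteinised bone through identical steps. If it returns an appreciable shoulder area, rework the baseline or fit.
5. Verify that fitting is stable at the noise level of individual sites. If it isn't, use 410–460 cm⁻¹ integration for the whole dataset.

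I recommend these options without a head-to-head test to rank them. There is also organic intensity underneath ν2 itself, which stays in the window and may end up in the fitted phosphate. It makes up about 15% of the window in bovine cortical bone, but don't scale your femur results by that amount.

If the archived ratios include the shoulder, retrieve spectra from the two extremes of mineralisation. Fit each once, then work out its ratio with the fifth component included and excluded. Don't substitute a narrower window for this check, since that removes phosphate as well. Changes beyond your repeat scatter mean the whole archive needs reprocessing, while smaller ones show only that the shoulder has little influence. For the pooled regression, run old and new spectra through the same script, and then estimate your slope.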